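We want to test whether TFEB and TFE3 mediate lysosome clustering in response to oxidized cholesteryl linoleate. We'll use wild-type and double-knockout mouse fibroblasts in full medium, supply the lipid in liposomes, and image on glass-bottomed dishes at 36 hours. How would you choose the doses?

Your comparison needs the knockout to lack only the response, yet removing a widely used component seldom breaks just one thing. Similarly, a sugar introduced to exclude one group of HIV antibodies excludes their neighbours too, exaggerating the first group's contribution.

Your unintended loss could be uptake, so undelivered lipid would look like proof of mediation. Fed double knockouts can accumulate less dextran and no detectable extra cholesterol from liposomes, probably because pinocytosis falls. Experience varies between labs, so check yours.

Start with a dose series in both lines, reaching higher in the knockout and sampling early as well as at 36 hours. Wash, measure total cholesterol per milligram of protein, and subtract matched vehicle values. Then choose nontoxic concentrations that give equal internal loads, and confirm those loads in the imaging experiment.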